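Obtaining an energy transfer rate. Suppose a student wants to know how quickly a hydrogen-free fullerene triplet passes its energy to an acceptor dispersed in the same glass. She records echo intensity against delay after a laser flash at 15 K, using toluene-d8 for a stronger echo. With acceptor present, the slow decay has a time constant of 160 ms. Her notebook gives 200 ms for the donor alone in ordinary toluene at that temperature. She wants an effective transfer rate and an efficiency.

Parallel decay rates add, and one of them belongs to the frozen solvent. Deuterating that solvent can remove around 1 s⁻¹ even when the donor has no hydrogens. The subtraction k = 1/τ − 1/τ₀ therefore isolates transfer only if the donor-only lifetime τ₀ comes from the same matrix.

Using the notebook value gives k = 6.25 − 5.00 = 1.25 s⁻¹ and an efficiency, E = 1 − τ/τ₀, of 20%. If deuteration lengthens τ₀ by a third, these become 2.5 s⁻¹ and 40%. The borrowed reference would have halved both answers.

That allowance has little evidence behind it and serves only for planning. The student should prepare the donor alone in toluene-d8, with identical degassing and freezing, and measure it at 15 K. Anticipating about 280 ms, she should scan delays to at least 1.4 s and flash every 2 s. The slow absorptive tail, fitted separately from the early polarization loss, gives τ₀ provided spin–lattice relaxation is much faster. Once halving the flash rate leaves both lifetimes unchanged, she can calculate k and E.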